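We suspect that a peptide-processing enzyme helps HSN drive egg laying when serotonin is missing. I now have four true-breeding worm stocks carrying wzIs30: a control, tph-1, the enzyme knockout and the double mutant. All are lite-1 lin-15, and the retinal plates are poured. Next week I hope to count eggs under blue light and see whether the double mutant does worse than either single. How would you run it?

Assay wzIs30 heterozygotes. Homozygosity disrupts HSN development in some worms, and your mutants may be more susceptible than the control, which could imitate a signaling defect.

For all four genotypes, mate males homozygous for the transgene to otherwise identical hermaphrodites lacking it. Pick YFP-positive L4 daughters, give them retinal for 24 hours, and then count evoked eggs. Set up new crosses every time.

Check HSN cell bodies, processes and vulval synapses by YFP in each genotype. Wherever they remain abnormal, reduced laying cannot be assigned to signaling alone.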